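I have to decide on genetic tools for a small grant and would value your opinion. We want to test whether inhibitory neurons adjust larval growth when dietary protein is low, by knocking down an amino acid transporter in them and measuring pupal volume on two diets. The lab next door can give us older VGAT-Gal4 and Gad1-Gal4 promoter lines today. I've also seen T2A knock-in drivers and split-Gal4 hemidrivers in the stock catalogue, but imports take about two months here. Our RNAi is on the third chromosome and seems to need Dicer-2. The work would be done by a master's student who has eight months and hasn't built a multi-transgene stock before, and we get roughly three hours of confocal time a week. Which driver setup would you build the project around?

I'd build it around the Gad1-Gal4 next door and order a T2A driver now for confirmation. The common VGAT-Gal4 also labels larval insulin-producing cells, where transporter knockdown could itself alter diet-dependent growth. Knock-ins are generally more faithful, but waiting costs a quarter of the student's time. Split-Gal4 needs too much stock building, so save it for later.

Help the student make one stock with UAS-Dicer-2 on the second chromosome and your RNAi on the third, so every experiment becomes a single cross. Allow six to eight weeks. Meanwhile, pilot the diets and use the confocal to check Gad1-Gal4, and later the T2A line, against GABA and Dilp2 staining. Gad1-Gal4 should spare insulin-producing cells but only partly matches GABA, so write "Gad1-Gal4-expressing cells" until an intersectional experiment implicates the GABA-positive ones.

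Use about five vials of 30 larvae per genotype and diet, score the sexes separately, include driver plus Dicer-2 and RNAi-only controls, and test for a genotype by diet interaction.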